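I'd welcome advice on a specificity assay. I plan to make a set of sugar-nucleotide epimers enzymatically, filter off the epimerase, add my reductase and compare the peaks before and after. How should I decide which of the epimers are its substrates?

Tie each claimed substrate to a product, identifying its configuration where possible. Consuming one epimer can shrink the others despite filtration, so counting losses can overcount substrates. This is known for one *Campylobacter jejuni* epimerase, with carryover the likely but untested cause, so check for it in yours.

Follow products from within five minutes, comparing products, cofactor use and free nucleotide against a no-reductase control. Also offer the starting isomer without ever adding epimerase and, if possible, a simpler mixture made briefly with a more selective epimerase. Where no link emerges, report only that the mixture yields product.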